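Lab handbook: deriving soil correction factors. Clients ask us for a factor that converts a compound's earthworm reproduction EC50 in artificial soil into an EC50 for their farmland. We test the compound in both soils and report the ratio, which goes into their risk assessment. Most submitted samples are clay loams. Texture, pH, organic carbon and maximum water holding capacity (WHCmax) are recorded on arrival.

1. Measure both soils' water retention curves, because suction governs water availability. The customary 40–60% of WHCmax suits artificial soil, but even 60% can leave fine soil near −1,600 hPa, building drought stress into the factor.
2. Wet both to the artificial soil's matric potential at 55%, about −40 hPa (pF 1.6). Natural soils may need 65–80%, because small pores grip water tightly.
3. Compare control reproduction before calculating the ratio, since evidence for this target is limited. Remaining EC50 differences may reflect organic carbon and pH.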